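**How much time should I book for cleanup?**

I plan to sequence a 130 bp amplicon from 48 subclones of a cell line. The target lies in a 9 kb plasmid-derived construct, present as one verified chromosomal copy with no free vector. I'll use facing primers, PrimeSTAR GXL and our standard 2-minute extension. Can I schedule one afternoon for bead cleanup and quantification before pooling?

**Best answer**

That depends on having one product per well. Facing primers can make a second when the template leads back to their sites, round a circle or into a tandem repeat. On an 8-11 kb plasmid, GXL and this spacing give the entire circle plus the overlap, containing internal copies of both sites, nearly as efficiently as outward primers would. Why the short product doesn't swamp it is unknown, but it would distort pooling by mass.

Your construct is a single integrated copy, so a polymerase leaving it enters flanking chromosome and never meets those sites again. The long product cannot form. Book the afternoon, use a bead ratio that retains 130 bp, quantify and pool equal amounts.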